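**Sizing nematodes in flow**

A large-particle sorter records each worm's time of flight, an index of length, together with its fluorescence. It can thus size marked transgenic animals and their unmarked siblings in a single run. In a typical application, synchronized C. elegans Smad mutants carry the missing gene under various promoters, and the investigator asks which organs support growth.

The customary design represents the hypodermis with rol-6 or dpy-7 and reads overlapping size distributions as evidence against that tissue. However, these collagen promoters can express there without rescuing a Smad mutant, and counting more worms cannot repair that.

Make elt-3 the first choice. Then run lines carrying pharyngeal drivers with and without each apparently ineffective construct. A further shift toward longer flight times, relative to siblings, points to a contribution that the single construct concealed. Because promoter performance is inconsistent across laboratories, confirm the ranking in your own strain using one cassette.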